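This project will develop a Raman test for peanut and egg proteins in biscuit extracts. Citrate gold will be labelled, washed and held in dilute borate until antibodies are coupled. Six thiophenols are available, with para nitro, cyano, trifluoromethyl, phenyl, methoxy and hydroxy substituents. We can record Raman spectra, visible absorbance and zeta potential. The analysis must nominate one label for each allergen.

Hammett σp will be the primary selection criterion, because electron-withdrawing substituents preserve the charge that keeps gold suspended. Selecting on peak separation or hydrophilicity could admit methoxy and hydroxy, both donors that cause aggregation. We will therefore advance nitro (0.78), cyano (0.66) and trifluoromethyl (0.54). Since supporting evidence is limited, each must remain red after centrifugation and resuspension, with absorbance comparable to an unlabelled control processed alongside. Among those passing, we will nominate the highest-σp pair with distinguishable bands, using closeness to the control's zeta potential as further support.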